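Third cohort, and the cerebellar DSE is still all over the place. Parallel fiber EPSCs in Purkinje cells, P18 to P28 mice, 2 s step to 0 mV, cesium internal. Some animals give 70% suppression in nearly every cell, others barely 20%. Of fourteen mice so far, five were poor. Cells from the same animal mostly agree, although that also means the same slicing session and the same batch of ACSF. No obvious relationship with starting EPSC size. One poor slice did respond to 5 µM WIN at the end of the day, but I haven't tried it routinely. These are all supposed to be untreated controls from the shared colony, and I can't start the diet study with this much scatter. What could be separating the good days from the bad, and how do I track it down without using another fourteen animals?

My first bet is the session, followed by age or weaning stress, then a stray genotype in the shared colony.

1. Sort the existing fourteen by bath temperature, slicing conditions, internal batch, age, weaning date, sex and parents. Clustering by parents justifies genotyping and fresh breeders.
2. Record two mice from different litters per day for two days, sharing solutions and alternating slices. Disagreement within pairs implicates the animal or dissection, while pairs changing together implicate solutions or rig.
3. On poor slices, try fresh ACSF and internal, then a 5 s step. Rescue by longer steps suggests weak calcium entry or 2-AG production. Finish with 100 to 300 nM WIN, since 5 µM can hide reduced sensitivity. Even low WIN may miss weak CB1 function because it's so efficacious. That's uncertain in cerebellum, so if the problem follows the animal, check 2-AG and THC responses in good and poor mice.

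Meanwhile, fix temperature, lobule and a narrow age window. If scatter persists, use purchased mice and pair diets within days.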